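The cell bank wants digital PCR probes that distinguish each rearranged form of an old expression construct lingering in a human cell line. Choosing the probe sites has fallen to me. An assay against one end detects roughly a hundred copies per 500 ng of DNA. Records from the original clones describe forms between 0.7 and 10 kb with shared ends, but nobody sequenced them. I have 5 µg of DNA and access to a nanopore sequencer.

Before choosing probes, I need sequences of the long forms as well as the short ones, or a supposedly unique junction might occur in something I missed. Size fractionation looks necessary if I assume gains of 1.9 and 1.5 per cycle and compound them into a 10,000-fold bias. However, those guesses badly overstate the problem when amplification is repeatedly stopped, purified, and restarted.

First, I will give six separate 500 ng aliquots six cycles with outer primers and LongAmp Taq, in 50 µl each, followed by 1.0× beads. Two cycles with nested primers will add unique molecular identifiers (UMIs) and universal tails at both ends. I will purify these with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.

The decisive stage is four rounds of ten cycles with universal primers, using ten-minute extensions at 65°C. The first round takes all the tagged material. Every round ends with 1.0× beads and a 30 µl elution, and 10 µl starts the next in fresh mix.

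Each reaction should show bands across the range, with brightness reflecting mass. I will work out ligation input from fmol ≈ 1,515 × ng / mean length in bp, then sequence with the length cutoff below 700 bp. Reads will be grouped by UMI pair, with chimeric pairings removed and about 15 reads sought per consensus. Because one original receives several UMIs, I will collapse sequences of similar size above 99.5% identity and infer multiple originals only from separate reactions.

This schedule rests on limited evidence, so I will check deduplicated lengths against a small limiting-dilution set and reserve fractionation for missing long forms. Then I can pick distinguishing junctions. The panel may be incomplete, since only about one copy in ten is recovered, nearly identical forms merge, and primer mismatches cause dropouts. Abundance should come from the finished digital assays.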